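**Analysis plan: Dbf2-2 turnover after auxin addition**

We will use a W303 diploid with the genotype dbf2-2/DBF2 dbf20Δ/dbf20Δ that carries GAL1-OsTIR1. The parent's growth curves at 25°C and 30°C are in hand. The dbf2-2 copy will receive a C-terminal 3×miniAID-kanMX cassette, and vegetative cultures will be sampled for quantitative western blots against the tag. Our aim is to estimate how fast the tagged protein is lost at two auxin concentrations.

**Construction.** We will tag directly. A preliminary bypass is needed when dbf2-2 is the cell's sole source of the essential activity. In haploid dbf2-2 dbf20Δ cells, one or three C-terminal miniAID repeats are lethal without induction, and CDC14-TAB6-1 must be introduced beforehand. Our diploid keeps an untagged wild-type DBF2 copy and will not be sporulated, so survival does not depend on the tagged protein.

We will select on YPD with G418 at 25°C. Sequencing will confirm that the tag lies on the mutant copy, that its temperature-sensitive mutations remain and that the other copy is intact.

**Measurement.** Independent clones will be grown at 30°C in 2% raffinose, induced with 1% galactose and given 0.1 mM indoleacetic acid, 0.25 mM indoleacetic acid or solvent alone. We will sample at 0, 15, 30, 60 and 120 minutes.

**Analysis.** Signals within the blot's linear range will be normalised to total protein and to time zero. We will report the time to half signal and the fraction finally remaining. Continued growth on auxin is expected and will not count as failed depletion.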